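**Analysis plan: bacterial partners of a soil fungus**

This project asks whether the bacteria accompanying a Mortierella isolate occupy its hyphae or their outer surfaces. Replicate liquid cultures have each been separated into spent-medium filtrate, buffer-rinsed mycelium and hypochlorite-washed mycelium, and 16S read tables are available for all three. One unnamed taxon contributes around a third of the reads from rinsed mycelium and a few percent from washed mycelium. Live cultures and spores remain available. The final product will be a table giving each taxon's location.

**Decision rule.** No location will be assigned from hypochlorite depletion alone. Surface bacteria are depleted, but internal bacteria may be too, if bleach reaches their DNA or removes a larger extracellular population. Both effects would be systematic, so replication cannot exclude them.

**Procedure**

1. Association will be assessed by comparing rinsed mycelium with filtrate. The washed-to-rinsed ratio will not be used as an internal fraction.
2. Unnamed sequences will be placed phylogenetically. Affiliation with an obligately intracellular lineage will count in favor of internal replication, even for depleted taxa.
3. Cultures will be screened by 18S sequencing for other possible eukaryotic hosts.
4. Location will be determined in unbleached material by taxon-specific fluorescence in situ hybridization (FISH), alongside an antisense control. Orthogonal confocal views will separate cytoplasmic signal from signal on the wall, with transmission electron microscopy as confirmation where available.
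5. Many hyphae and spores will be examined, because a high read share can come from sparse bacteria. Load will be estimated in spores, which can be counted individually, by digital PCR and FISH flow cytometry. Bacteria per positive spore = taxon 16S copies ÷ (16S copies per genome × spores × fraction positive). This figure includes attached bacteria.
6. Sampling will cover early, active and stationary growth, since a single harvest may be unrepresentative.

**Reporting.** Until imaged, an associated but depleted taxon will be listed as "closely associated, location unresolved," with both percentages. A note will state that the decline is compatible with surface attachment, an internal bacterium with an extracellular stage, or destruction of internal DNA. The labels "epibiont" and "predominantly external" will be withheld.

**Limitations.** Support for this precaution is limited and comes from algae, so fungi may respond differently. Internal DNA damage remains a hypothesis, and no correction factor will be used. Depletion will not count as evidence of internal residence either. Step 4 provides the check for this host.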